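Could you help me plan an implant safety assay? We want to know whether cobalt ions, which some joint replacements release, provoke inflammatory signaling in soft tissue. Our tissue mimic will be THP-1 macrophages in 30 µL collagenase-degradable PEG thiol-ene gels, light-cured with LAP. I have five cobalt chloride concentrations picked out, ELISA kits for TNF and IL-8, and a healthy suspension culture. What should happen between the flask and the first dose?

Most people would make macrophages in a dish, detach them, and cure them into the gel, but cells prepared that way can survive encapsulation badly. Free radicals are suspected, although the cause is unsettled. In your assay, that damage could be mistaken for metal toxicity or could hide a cytokine response.

Put untreated monocytes into the precursor instead, at 5 million cells/mL. With 2 mM LAP, cure for two minutes at 365 nm and 10 mW/cm². Then differentiate them where they sit, giving each gel 500 µL of RPMI with 10% serum and 200 nM PMA for 72 hours. Wash twice or more, and add cobalt in PMA-free medium.

Before dosing a full plate, run a few cobalt-free gels in each order, since not every laboratory sees the same difference. Score survival by confocal live/dead imaging on days 1, 3, and 7. Also digest spare gels and measure CD11b and CD68 by flow cytometry, using untreated embedded cells and dish-grown macrophages as references.

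Finally, express TNF and IL-8 per viable cell at every dose, because cobalt can itself kill cells.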